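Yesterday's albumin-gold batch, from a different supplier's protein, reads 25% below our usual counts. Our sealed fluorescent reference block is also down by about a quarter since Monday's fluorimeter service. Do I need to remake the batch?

No, keep the batch. Your sealed block and your sample have dropped by the same amount, which points to a change in the fluorimeter at Monday's service. Relative to the block, the new batch is about as bright as usual, so there's no sign so far that the new supplier's protein is worse.

To confirm, let the lamp warm up, read the block and sample in one session with your usual settings, and compare the sample-to-block ratio with your earlier values. If it falls within your normal batch spread, go ahead and use it.

Ask the engineer whether the slits, detector voltage, lamp alignment or correction settings changed, since a reset default may be easy to restore. Rerun any calibration curves made before Monday, and log that ratio from now on so batches stay comparable across services.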